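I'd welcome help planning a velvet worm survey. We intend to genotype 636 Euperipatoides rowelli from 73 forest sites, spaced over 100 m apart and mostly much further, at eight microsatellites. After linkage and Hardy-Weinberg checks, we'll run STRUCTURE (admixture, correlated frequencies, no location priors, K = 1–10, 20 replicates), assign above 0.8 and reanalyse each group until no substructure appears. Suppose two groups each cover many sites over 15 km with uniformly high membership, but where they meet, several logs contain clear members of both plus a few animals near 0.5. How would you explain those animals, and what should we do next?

A velvet worm dries out readily and spends most of its life inside damp logs, so lineages can remain distinct over short distances. In your shared logs, however, it can meet and mate with the other lineage, and their offspring would have membership near 0.5.

Eight loci can also give intermediate scores when genotypes are incomplete or uninformative, and STRUCTURE can divide a smooth gradient into artificial groups. But weak genotypes should turn up throughout the range, and a gradient should give mostly intermediate animals in the middle. Neither readily explains clear members of both groups living together, with intermediates confined to the contact.

A female can also carry stored sperm and developing embryos, so an extract containing her reproductive tract could include her mate's alleles. That DNA would need to be abundant enough to be scored at most loci, which is unlikely with clean body wall or leg tissue. It would also tend to show as uneven peaks or third alleles, which you can check in the traces.

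Those animals are most likely hybrids in a narrow contact zone, probably first-generation or other early crosses. Many parental animals and few intermediates in the same logs suggest restricted interbreeding or reduced hybrid fitness, although very recent contact could look similar. Keep them in a joint analysis of both groups, since your 0.8 rule would drop them from later rounds. Check whether they carry one allele from each group at every diagnostic locus, as first-generation hybrids should, and use NewHybrids with simulated crosses to see which classes your markers can distinguish. Then sample more densely across the contact, adding mitochondrial sequence for maternal origin and more nuclear markers for backcrosses, some of which will score above 0.8. That will show whether genes pass between the groups or largely stop at the first cross.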